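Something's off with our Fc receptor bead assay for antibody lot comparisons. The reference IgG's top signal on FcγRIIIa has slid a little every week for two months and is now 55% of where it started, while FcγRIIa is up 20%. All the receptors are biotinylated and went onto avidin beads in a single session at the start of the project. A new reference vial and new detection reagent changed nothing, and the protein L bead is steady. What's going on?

My best bet is that the receptors are ageing on the beads, assuming you keep them in the fridge. Less stable proteins, especially biotinylated ones on avidin, can drift over weeks at 4 °C. Some lose signal and others gain it, so the opposite trends fit. Your reagent swaps and steady protein L bead largely clear the reference, detection and reader.

A less likely candidate, if you store the regions mixed, is FcγRIIIa dissociating and rebinding at free avidin sites on the FcγRIIa beads.

Run the reference curve on old and freshly loaded beads side by side. If fresh beads restore both signals, the stored beads are at fault. If they also fail, replace the receptor stock. To check migration, stain both sets with anti-CD16 and anti-CD32 in separate wells. Use Fab or F(ab')2 reagents if possible, or isotype controls, since these receptors bind Fc. CD16 on the old FcγRIIa region indicates migration.

For either cause, load new beads from single-use frozen receptor aliquots, block with free biotin and wash well. Immediately freeze single-run aliquots at −80 °C in ordinary storage buffer, thaw once and combine regions only on the assay day. Six months is a rough limit, so keep charting the reference.

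Your receptors may not tolerate freezing, so first check that beads frozen or refrigerated for 24 hours give overlapping curves. If not, load small batches fresh, or try covalent coupling and recheck activity.

Repeat important lot comparisons on fresh beads, because normalising to the reference may not correct for altered receptor binding.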